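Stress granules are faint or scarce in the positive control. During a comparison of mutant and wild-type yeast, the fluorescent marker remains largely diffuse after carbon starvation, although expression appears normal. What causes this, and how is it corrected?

Residual glucose is the likeliest cause. Check these in order:

1. Carryover suppresses granules, and glucose dissolves them within minutes. Wash twice in prewarmed glucose-free medium and mount in it too, including any agarose pad.
2. Sampling may miss the peak, since stress granules often lag behind P-bodies but can begin resolving by 30 minutes. Take live z-stacks at 10, 20, 30 and 60 minutes.
3. Dense or previously stressed cultures can respond poorly. Grow for several doublings at 30°C to an OD600 of 0.3 to 0.6. For temperature-sensitive mutants, grow at 25°C and try a 10 minute shift, since an hour at 37°C can itself suppress granules.
4. Cycloheximide blocks assembly, so omit it if used.

Alongside, heat a wild-type aliquot at 46°C for 10 minutes. Clear foci point to the starvation procedure, while none suggests the reporter or imaging. In that case, try endogenously tagged Pab1 or Pub1 with a high-NA oil objective.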